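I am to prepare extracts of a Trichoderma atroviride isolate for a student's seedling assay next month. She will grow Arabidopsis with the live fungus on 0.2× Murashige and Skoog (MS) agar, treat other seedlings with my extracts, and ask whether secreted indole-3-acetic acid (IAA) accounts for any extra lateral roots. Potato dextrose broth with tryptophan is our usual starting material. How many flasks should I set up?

An extract's activity comes from whatever accumulated in its particular flask, so choosing the medium helps choose the answer. At least one T. atroviride strain gives active, IAA-positive extracts from our usual broth, but no detectable IAA or clear activity from dilute MS with tryptophan. The living fungus still stimulates lateral roots on MS agar. A broth extract could thus mimic the fungus for an unrelated reason.

I'll shake 10⁶ spores/mL for 48 h at 25°C in broth and in 0.2× MS, then divide each mycelium between fresh medium with and without 10 mM L-tryptophan for 48 h more. I'll extract 30 mL of filtrate at pH 3 with 15 mL of ethyl acetate in the dark, dry it and redissolve in 50 µL.

Each extract needs a DR5::GUS auxin test and thin-layer chromatography, judged on position, colour and tryptophan dependence. Her co-culture agar needs mass spectrometry before she concludes either way about IAA. My order is four final flasks per replicate, plus IAA-spiked MS to verify recovery.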